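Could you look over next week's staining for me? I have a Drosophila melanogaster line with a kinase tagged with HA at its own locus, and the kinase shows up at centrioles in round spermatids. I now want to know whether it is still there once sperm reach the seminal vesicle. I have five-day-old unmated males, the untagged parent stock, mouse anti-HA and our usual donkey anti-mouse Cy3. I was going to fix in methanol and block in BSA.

Swap the donkey conjugate for an anti-mouse VHH nanobody suited to your primary's subclass, or for chicken IgY anti-mouse. Most donkey and goat IgG secondaries stick near the mature sperm centriole without any primary, so you could see apparent retention even if the kinase has gone.

Fix and block as planned, and prepare four sets of seminal vesicle squashes:

1. Stain tagged sperm with anti-HA and the new secondary.
2. Give tagged sperm only the secondary. This is the crucial control, as just a few of these reagents have been tried here. Your round spermatids cannot stand in, because early stages can escape the binding.
3. Replace anti-HA with matched nonimmune mouse IgG, in case mouse IgG sticks too.
4. Run the complete stain on untagged sperm.

Leave the secondary on overnight at 4 °C. Wash for five minutes three times in PBS plus 0.1% Triton X-100, and three more times in PBS, then add DAPI and mount. Use one exposure throughout, and call the kinase retained only if the spot is confined to the first set.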